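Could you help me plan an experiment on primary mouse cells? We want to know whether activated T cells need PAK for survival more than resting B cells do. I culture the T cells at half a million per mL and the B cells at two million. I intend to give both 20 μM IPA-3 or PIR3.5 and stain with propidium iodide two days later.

Ordinarily PIR3.5 would define background death, yet in some leukemic lines it far outkills IPA-3, and your cells need their own check. Equalize densities, then test vehicle and both isomers at 5, 10 and 20 μM for two days in each population. If PIR3.5 kills, report it without subtraction or mechanistic conclusions. Your populations may also accumulate different amounts, so measure unstained cells by cytometry after one hour (405 nm excitation, 450 nm emission) and divide the drug-induced rise in mean fluorescence by diameter cubed. Confirm dependence through comparable, independent PAK suppression.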